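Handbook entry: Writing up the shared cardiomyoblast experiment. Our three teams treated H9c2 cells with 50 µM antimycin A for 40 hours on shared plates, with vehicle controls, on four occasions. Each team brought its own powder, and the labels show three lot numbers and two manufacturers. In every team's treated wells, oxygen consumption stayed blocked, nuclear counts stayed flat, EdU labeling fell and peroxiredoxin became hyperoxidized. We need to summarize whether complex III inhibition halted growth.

1. Read the reagent records. Arrest can reflect a peculiarity of the antimycin when all repeats share one lot. Here three lots agree while blocking respiration, so that concern does not apply and the ordinary analysis can proceed.
2. Calculate log2(final count/initial count) and subtract the matching vehicle value, because this expresses the effect as a change in doublings.
3. Plot each team's mean and spread across the four occasions, so readers can see the agreement.
4. Attribute the arrest to complex III inhibition under these culture conditions, since it accompanied the respiratory block with every preparation.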